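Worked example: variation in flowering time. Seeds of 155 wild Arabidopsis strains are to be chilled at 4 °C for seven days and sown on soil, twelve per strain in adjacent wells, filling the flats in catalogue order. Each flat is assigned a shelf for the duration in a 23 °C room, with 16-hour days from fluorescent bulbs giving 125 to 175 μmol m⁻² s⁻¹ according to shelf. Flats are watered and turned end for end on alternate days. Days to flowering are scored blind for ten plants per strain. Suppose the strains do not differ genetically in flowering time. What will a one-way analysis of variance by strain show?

Picture one seedling after it leaves the cold. For sixteen hours every day, it receives its own shelf's light, perhaps 125 units while a seedling elsewhere gets 175, or 40% more. The brighter shelf is probably slightly warmer too. Its plants fix more carbon, develop faster and will tend to flower sooner. Turning the flat swaps which end a seedling sits at, but never changes its shelf. Its siblings live beside it, sharing that light, warmth and watering until the day they are scored.

Your analysis will treat those ten siblings as independent and credit their shared environment to strain. How much would that take? With 154 and 1,395 degrees of freedom, F needs to exceed only about 1.2. Its expected value is roughly one plus ten times the ratio of shared environmental variance to within-strain variance. If plants scatter with a standard deviation of two days, a shelf standard deviation of just 0.3 days reaches that threshold. One day, a plausible rough estimate here, gives an F near 3.5. Blind scoring cannot help, because the plants really do flower at different times.

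The analysis will therefore very probably show a significant strain effect despite there being no genetic differences, with catalogue neighbours tending to resemble one another. To get the intended null result, spread each strain's plants across shelves and flats in randomised positions, and include shelf and flat as blocks in the model.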